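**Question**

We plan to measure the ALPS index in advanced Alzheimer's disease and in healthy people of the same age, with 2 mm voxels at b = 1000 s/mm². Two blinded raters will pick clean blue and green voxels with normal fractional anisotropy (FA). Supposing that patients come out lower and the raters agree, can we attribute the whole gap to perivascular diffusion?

**Best answer**

Your raters can agree on a number that has two sources. When the unwanted source is unevenly shared, the richer group seems to have more of what you sought. Geneticists meet this when rarely recombining DNA appears to have favoured Neanderthal ancestry, probably because its longer segments are detected more easily.

For you, the unwanted source is axons running left to right. On limited evidence, their effect is larger in healthy older people than in advanced neurodegeneration, so attributing the whole gap could overstate the disease effect.

These crossing fibres inflate ALPS even in clean blue or green voxels with normal FA. Black out the colour map where λ2/λ3, the middle tensor eigenvalue over the smallest, exceeds about 1.8, confirming the threshold on pilot scans. Have your raters independently place a second set of regions there, avoiding black, and report both gaps. Masking lowers ALPS partly by construction, so read a smaller gap as a possible contribution from fibre architecture.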